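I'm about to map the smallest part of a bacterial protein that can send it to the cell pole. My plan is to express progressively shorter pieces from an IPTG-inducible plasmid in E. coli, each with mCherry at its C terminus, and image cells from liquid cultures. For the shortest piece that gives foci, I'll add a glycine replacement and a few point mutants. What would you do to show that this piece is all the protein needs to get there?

I would base the claim on monomeric superfolder GFP (sfGFP). Although mCherry is nominally monomeric, foci can depend on it. In liquid-grown E. coli, TlsN, the first nine residues of Tls, forms polar foci with mCherry and almost none with monomeric sfGFP.

Your controls would miss this. Glycine replacement or an R4D mutation abolishes TlsN-mCherry foci, and the conservative R4K change preserves them. That shows the peptide is necessary, but every one of those constructs still carries the same tag.

How widely this applies beyond TlsN is unsettled, so use the following as your starting design.

1. Fuse your piece to sfGFP with arginine at position 206. This monomeric construct is the sufficiency test and matters most.
2. Beside it, build two dimerizing sfGFP fusions, one with R206A and one with N149Y. Either change gives TlsN pronounced localization. Use one linker, one vector and one induction level throughout.
3. Put the full-length protein on monomeric sfGFP as a positive control, and grow everything under conditions where it localizes. On 0.5% agar, where Tls disperses, even dimerizing tags don't localize TlsN.
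4. For each construct, count the cells with foci and divide by the cells examined.
5. Check by immunoblot that the fusions are intact and at similar levels, and confirm that each tag alone is diffuse. Weak dimerization probably explains mCherry's effect on TlsN, but a larger amount of intact fusion could also account for it.
6. Test function separately. TlsN-mCherry reaches the pole, yet only partly represses flagellar genes and does not significantly inhibit motility.

If your piece localizes with monomeric sfGFP, call it sufficient and keep your mCherry data. If only mCherry gives foci, withhold the claim and move to a longer piece. If both dimerizing variants give foci and the monomeric one does not, write that it is sufficient when dimerized.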